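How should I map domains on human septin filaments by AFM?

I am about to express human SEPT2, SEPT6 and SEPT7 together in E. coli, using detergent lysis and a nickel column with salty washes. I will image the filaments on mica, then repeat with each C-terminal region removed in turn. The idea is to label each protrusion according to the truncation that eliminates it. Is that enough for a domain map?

It will tell you which region each protrusion depends on. Calling the protrusion that region takes another experiment, because a truncation removes the domain together with anything stuck to it.

There is a specific reason to check. Filaments of at least one yeast septin complex made in E. coli carry dots along one side, roughly 32 nm apart, on mica in 750 mM KCl. These are present after detergent lysis and high-salt washes, with no lipid added, and deleting either of two C-terminal extensions removes them. They sometimes fuse, and host lipid is the leading explanation, though coiled coils and leftover detergent remain possible. Human septins may or may not do the same.

If you find a protrusion that a truncation removes, proceed as follows.

1. Estimate how much lipid the protrusions would represent from their volume and number. Err low, since the tip exaggerates widths.
2. Take equal amounts of the decorated and bare constructs. Spike an additional aliquot with no more lipid than your estimate. This control is what makes a negative result worth believing.
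3. Extract all three with chloroform and methanol. Separate the extracts by thin-layer chromatography beside a buffer blank, phospholipid standards and your lysis detergent.
4. If the unspiked protein yields lipid or detergent, you have carry-over. More in the decorated construct implicates it in the protrusions but falls short of proof.
5. In that case, try washing the immobilized protein with a dialyzable detergent such as CHAPS. This is not a validated cleanup, so verify that the complex survives. Remove the detergent and image with and without added lipid. Protrusions that wash away and come back with lipid point to bound lipid.

If the plate shows the spike and neither substance in your preparations, skip the wash and put the protrusions on your map as probable protein domains.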